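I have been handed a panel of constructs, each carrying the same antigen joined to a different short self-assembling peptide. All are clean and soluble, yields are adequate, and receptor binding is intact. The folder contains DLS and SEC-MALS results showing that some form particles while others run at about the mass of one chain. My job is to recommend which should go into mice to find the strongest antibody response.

A quick shortlist of particle formers would treat the apparent monomers as failures, although such fusions can be far more immunogenic than unfused antigen. Sizing only tells me what predominates in buffer. I will therefore include both kinds and compare them with unfused antigen at matched dose and adjuvant. Slightly slower receptor dissociation across replicates, or better lymph node retention at 72 hours, would move a construct up my list. Support for those hints is thin, so I won't reject anything for lacking them. Titers and neutralization will decide.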